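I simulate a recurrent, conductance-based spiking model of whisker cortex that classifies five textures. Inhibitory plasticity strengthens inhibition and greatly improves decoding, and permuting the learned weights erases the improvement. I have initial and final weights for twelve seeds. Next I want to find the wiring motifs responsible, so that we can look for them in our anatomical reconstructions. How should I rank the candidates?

First establish that there is a wiring benefit for motifs to explain. Permutation can leave heavily driven cells with too little inhibition, ruining decoding even if stronger inhibition was all the task needed.

Calculate the balance before and after learning as g = (G_I × τ_I × |V_rest − V_I|) / (G_E × τ_E × |V_rest − V_E|). G is mean peak conductance including weights, τ is decay time, and V_I and V_E are reversal potentials.

Draw fresh weights from your initial distribution, multiply the inhibitory ones by g_trained/g_initial, and present the same textures with plasticity off. Confirm that rates, spike irregularity, correlations and leading principal component variance resemble the trained model's, adjusting g on those statistics if necessary.

Fit each network its own readout. Using held-out accuracies, calculate (trained − matched)/(trained − initial), with an interval across seeds.

If this fraction is near zero, random wiring recovers nearly the whole gain, and your ranking could send the anatomists after irrelevant motifs. Try harder textures, and pursue motifs where the trained model clearly beats this control.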